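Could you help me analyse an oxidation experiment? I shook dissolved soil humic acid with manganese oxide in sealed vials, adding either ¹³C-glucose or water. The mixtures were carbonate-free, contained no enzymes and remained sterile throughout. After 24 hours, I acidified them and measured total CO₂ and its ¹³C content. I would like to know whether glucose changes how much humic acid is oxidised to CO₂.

Your vials are sterile and enzyme-free, so the CO₂ comes from chemical oxidation, and ordinary isotope partitioning will answer your question.

In living soil, microbes can switch to respiring glucose while breaking down organic matter to obtain nitrogen. Native CO₂ can then misrepresent decomposition, and gross nitrogen mineralisation needs measuring too. Nothing in your mixtures is feeding or seeking nitrogen, so you have no reason to add a ¹⁵N assay.

First, calculate total CO₂ per vial, counting both headspace and dissolved gas and correcting for reagent blanks. Then, with A as atom% ¹³C, use:

Humic CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control).

Here A_glucose describes your sugar, and the other two values describe CO₂ from the amended and water vials. Subtract the CO₂ produced in the water vials from the humic CO₂ in the amended ones, and give a confidence interval based on independent replicates.

If the difference is clearly negative, report that glucose reduced the oxidation of humic acid to CO₂ over 24 hours. A clearly positive difference means that glucose increased it.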